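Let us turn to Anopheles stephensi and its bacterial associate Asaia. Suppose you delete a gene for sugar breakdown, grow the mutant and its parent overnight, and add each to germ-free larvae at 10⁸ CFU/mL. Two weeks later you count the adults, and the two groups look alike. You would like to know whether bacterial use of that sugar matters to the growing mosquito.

Before you answer, change the dose. All those broth-grown cells are food, and they may deliver whatever the pathway would have provided. Counting more mosquitoes cannot remove that subsidy. Run both washed strains at about 10³ CFU/mL alongside 10⁸, so that the small inoculum has to grow on the larval diet. Check that the parent still supports development, and plate water and larvae. If the mutant multiplies and colonises normally but yields fewer adults, that points to a metabolic contribution. Masking is only plausible for Asaia, and this comparison tests it.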